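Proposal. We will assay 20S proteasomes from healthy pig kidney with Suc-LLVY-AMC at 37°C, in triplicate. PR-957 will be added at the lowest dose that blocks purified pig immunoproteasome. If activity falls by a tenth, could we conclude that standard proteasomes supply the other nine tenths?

Review. A dose established on one target is being used to classify others. Anything less responsive then tends to be scored as absent. Yeast with partly restored chitin can likewise look unrestored on rich medium, at a dye dose that reveals strong restoration.

Here, activity from the β5i subunit could escape inhibition and be credited to standard proteasomes. Limited human evidence shows that the β1–β2–β5i intermediate needs more PR-957 than other β5i-containing subtypes. In pig this is only a suspicion, but treat your tenth as a lower bound, provided that the dose spares pig standard proteasome.

Purify that intermediate from pig cells overexpressing β5i, and titrate it beside standard proteasome and your sample from 10 nM to 10 µM. Choose a dose that fully blocks the intermediate while sparing the standard enzyme before assigning the remainder.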